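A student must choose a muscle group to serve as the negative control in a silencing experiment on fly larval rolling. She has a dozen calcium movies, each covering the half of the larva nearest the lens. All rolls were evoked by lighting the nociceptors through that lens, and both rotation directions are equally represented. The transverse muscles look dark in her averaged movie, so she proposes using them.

**What would a quick choice get wrong?** It would treat muscles undetected in one phase as unused. Transverse muscles may brighten in relaxing views, although evidence is limited.

**Why don't balanced directions protect her?** Whichever way they spin, larvae roll toward nociceptive input. Roughly 80% of such movies should show contraction into the bend, swamping relaxation in the average.

**What should she do before choosing?** She should sort the movies by phase and inspect relaxation separately. For more relaxing views, she can allow about six rolls apiece or activate the downstream Goro neurons.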